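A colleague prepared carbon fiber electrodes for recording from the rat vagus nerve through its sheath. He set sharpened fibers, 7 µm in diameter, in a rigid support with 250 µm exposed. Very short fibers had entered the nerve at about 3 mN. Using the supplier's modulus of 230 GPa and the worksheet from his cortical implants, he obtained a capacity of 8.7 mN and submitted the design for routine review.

The fibers should be shortened before he builds a batch. His worksheet uses an effective length factor of K = 0.7, which relies on the tissue holding the point still. The vagus is round and mobile, so a fiber may glance along the sheath or push the nerve aside. Sharpening does not guarantee against either.

The baseline should be a fixed-free column, K = 2. For this fiber, I = πd⁴/64 = 1.18 × 10⁻²² m⁴, and the buckling load π²EI/(KL)² is only about 1.1 mN. What looked like nearly triple the entry force is about a third of it.

Setting that load equal to 3 mN gives a maximum exposed length of roughly 150 µm. Any safety factor comes on top, and a factor of two would bring the length to about 105 µm. If that cannot reach the target axons, he needs a thicker fiber and a new force measurement.

The supporting evidence is limited and comes from excised ganglia. He should confirm the design with force recordings and video on fresh nerve, since a secured, flat phantom could conceal sideways motion.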